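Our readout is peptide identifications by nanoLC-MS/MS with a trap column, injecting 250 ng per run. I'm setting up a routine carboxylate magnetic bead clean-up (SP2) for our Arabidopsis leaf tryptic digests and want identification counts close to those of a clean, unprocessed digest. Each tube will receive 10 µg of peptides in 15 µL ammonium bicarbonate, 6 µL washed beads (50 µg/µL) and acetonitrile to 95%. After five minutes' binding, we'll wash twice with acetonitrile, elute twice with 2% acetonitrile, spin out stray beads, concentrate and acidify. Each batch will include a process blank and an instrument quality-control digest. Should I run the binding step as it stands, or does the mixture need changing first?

The binding mixture contains 21 µL of aqueous liquid, counting the bead suspension, so reaching 95% takes about 400 µL of acetonitrile. The 300 µg of beads gives a 30:1 ratio to peptide at roughly 0.7 µg/µL. These are suitable conditions for driving peptides onto a polar surface, and washing the beads removes storage additives that might otherwise interfere.

The ammonium bicarbonate deserves the closest look, because it brings both alkalinity and salt. In water near pH 8, the carboxylate surface would repel acidic peptides. At 95% acetonitrile, however, capture is driven mainly by poor solubility and polar interactions, and ammonium ions pair with the negative charges. Acidifying would protonate those groups and could make some peptides more soluble in acetonitrile, so it offers no clear gain.

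The salt could also precipitate with the peptides or encourage a separate aqueous phase. Even assuming a 100 mM buffer, there would be only 1.5 µmol, or under 4 mM in the final mixture, and with just 5% water a bulk phase split is implausible. Any bicarbonate carried through should be removed by concentration and acidification, with residual salt passing through the trap.

Acetonitrile washes maintain the binding conditions, while two nearly aqueous elutions reverse them. Some very hydrophobic peptides may be lost, but these are a small part of a typical tryptic digest. The input is forty times the injection amount, so moderate general losses leave ample material. The spin deals with stray beads, the blank would reveal solvent-extracted contaminants, and the quality-control digest tracks instrument performance.

None of these effects gives a reason to expect a substantial fall in identifications. The binding step should be run as it stands.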